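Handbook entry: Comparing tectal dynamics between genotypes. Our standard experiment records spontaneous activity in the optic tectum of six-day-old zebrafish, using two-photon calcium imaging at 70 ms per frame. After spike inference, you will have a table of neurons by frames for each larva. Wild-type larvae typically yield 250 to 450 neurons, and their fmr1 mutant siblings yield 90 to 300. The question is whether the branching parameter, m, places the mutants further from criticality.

1. Sum spikes per frame into A(t), regress A(t+k) on A(t), and fit the slopes to b·m^k. Use common lags spanning several decay times to capture the whole decline.

2. Screen for drift, which mimics persistence, by also fitting an offset exponential and a line. Shuffled frames should give slopes near zero.

3. Refit many random neuron subsets at several sizes and plot m against count for each larva. This multistep regression tolerates randomly missed spikes, but fixed cells summed into slow frames can bias it downward. Keeping every neuron could make mutants falsely appear less critical.

4. Blind to genotype, choose one count on the plateau, provisionally at least 125. Bias can be severe below about 100, but these thresholds come from one model, so trust your curves.

5. Exclude larvae below that count and report exclusions by genotype. Tiny matched counts remain misleading because the bias also depends on true m.

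6. Average repeated draws per larva, treating the result as a probable lower bound.

7. Repeat at other counts, including one restoring excluded larvae, because matching is an untested precaution.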